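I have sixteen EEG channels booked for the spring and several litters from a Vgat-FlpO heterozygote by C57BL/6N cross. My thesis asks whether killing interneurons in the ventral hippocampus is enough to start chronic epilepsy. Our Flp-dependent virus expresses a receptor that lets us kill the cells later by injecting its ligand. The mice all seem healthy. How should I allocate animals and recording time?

The natural first move is to treat eight carriers and eight noncarriers alike and record afterward. That can greatly exaggerate the effect, because healthy-looking Vgat-FlpO heterozygotes may seize once injected and implanted, with no cells ablated. Allow for this in over half of them, although the estimate is tentative and only your own recordings will tell.

Spend your channels on carriers. Randomize littermates among receptor with ligand, receptor with saline, and reporter with ligand, keeping surgery identical and repeating balanced cohorts to build numbers.

Leave weeks one and two for recovery. Use week three for uninterrupted baseline video-EEG, extending it if seizures are infrequent. Then dose, and keep recording for at least four weeks. The first may bring the clearest effect, whereas later rates can lie close to those of unablated carriers.

Week by week, measure how much more seizure frequency rose from baseline in ablated mice than in control carriers. Look for drift in the controls and for dependence on starting frequency. If seizures precede dosing, your thesis can argue only that ablation made epilepsy worse.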